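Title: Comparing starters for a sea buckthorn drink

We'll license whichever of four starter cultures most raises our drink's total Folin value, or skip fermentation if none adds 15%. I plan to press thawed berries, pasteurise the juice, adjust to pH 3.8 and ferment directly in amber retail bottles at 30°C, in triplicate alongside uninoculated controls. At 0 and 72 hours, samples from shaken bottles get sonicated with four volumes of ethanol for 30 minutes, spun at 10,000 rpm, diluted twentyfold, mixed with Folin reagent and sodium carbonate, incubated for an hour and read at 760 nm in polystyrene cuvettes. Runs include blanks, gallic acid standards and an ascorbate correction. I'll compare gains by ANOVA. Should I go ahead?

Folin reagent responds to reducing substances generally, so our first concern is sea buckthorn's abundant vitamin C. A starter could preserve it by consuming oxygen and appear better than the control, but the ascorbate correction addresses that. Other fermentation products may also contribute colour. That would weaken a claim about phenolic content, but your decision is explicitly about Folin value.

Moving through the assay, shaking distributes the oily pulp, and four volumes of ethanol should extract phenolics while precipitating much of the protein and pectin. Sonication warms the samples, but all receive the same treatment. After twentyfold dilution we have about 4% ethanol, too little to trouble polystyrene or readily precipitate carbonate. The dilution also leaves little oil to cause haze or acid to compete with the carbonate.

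That leaves the spin. What are we throwing away with the pulp, protein and pectin? We have assumed that the phenolics all dissolve, but no control tests this. Losing a constant fraction would leave percentage gains intact, whereas a fraction that changed over 72 hours would distort them.

Only experimental measurement tells us which happens. Sea buckthorn extracts cleared before reaction can read around a quarter lower, whether spun or filtered, and the shortfall varies with fermentation. The evidence is narrow, but the effect is large enough to carry a starter across your 15% line and might change the ranking.

I would therefore move clarification to the end. Resuspend each extract, dilute it and react it cloudy for the hour, then filter through 0.22 μm nylon and read promptly, doing the same for standards and blanks. Assay a few 0 and 72 hour extracts both ways to see what the spin would have cost.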